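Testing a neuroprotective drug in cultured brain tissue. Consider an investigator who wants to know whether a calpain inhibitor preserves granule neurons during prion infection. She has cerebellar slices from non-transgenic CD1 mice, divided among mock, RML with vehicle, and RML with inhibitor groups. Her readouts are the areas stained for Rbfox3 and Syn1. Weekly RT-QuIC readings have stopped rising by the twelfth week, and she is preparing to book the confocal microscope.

An immediate harvest could wrongly dismiss the inhibitor, because even untreated slices will probably still look intact. In wild-type tissue, as in the living mouse, degeneration trails the prion plateau by roughly two months. She should continue dosing, image on day 140, and make day 168 the decisive comparison. Well-kept slices can survive this long. Protection can be judged only once infected vehicle slices show less staining than mocks of equal age. That check also tests the timing, which is not firmly established, and without such a deficit the result is inconclusive.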